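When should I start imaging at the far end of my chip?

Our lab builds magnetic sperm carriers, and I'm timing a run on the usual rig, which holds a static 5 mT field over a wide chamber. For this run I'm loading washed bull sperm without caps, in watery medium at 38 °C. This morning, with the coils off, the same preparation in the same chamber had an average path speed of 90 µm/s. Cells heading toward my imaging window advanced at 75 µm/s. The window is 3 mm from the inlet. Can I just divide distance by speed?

The usual approach is to divide distance by the speed you already measured, and its weakness is that a coils-off speed does not always survive turning the coils on. When a sperm's head sits in a magnetic cap, a static 5–10 mT field can raise its speed about 1.6-fold at an unchanged beat frequency. The field exerts torque on the cap and restrains the head's yaw, which probably alters the tail's waveform.

Your cells have no caps, however. There is no iron on the head for the field to act on, and 5 mT will not appreciably restrain or steer a bare sperm. Your morning measurement applies as it stands, so go ahead and divide.

1. Use the rate of progress toward the window, 75 µm/s. The 90 µm/s path speed includes motion that brings a cell no closer.
2. Convert the distance to matching units, so that 3 mm becomes 3,000 µm.
3. Calculate 3,000 / 75 = 40 seconds. This is the travel time for a typical cell that keeps heading toward the window.
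4. Repeat the division for the fast and slow ends of your existing tracks to estimate the spread. For example, a cell advancing at 100 µm/s would need 30 seconds, while one at 50 µm/s would need 60.
5. Keep the medium and temperature as they were this morning, and check that the sample is still as motile. Make sure loading leaves no bulk flow, which would shift the arrival times.
6. Start the clock when the cells enter the chamber, and begin recording comfortably before the earliest predicted arrival. Keep recording well beyond the latest one, because some cells will take indirect routes and others will never reach the window.

Expect the direct swimmers at around 40 seconds, whether the field is on or off.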